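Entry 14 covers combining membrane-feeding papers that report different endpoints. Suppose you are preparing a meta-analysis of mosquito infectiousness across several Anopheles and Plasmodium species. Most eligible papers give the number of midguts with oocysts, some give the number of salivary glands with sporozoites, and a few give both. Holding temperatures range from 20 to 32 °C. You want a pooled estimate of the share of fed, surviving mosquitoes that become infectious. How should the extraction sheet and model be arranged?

Most reviewers would first merge both endpoints into one "positive" column. That assumes oocysts lead to gland sporozoites at every temperature. For one laboratory Anopheles gambiae and Plasmodium falciparum combination, they nearly always do in moderate conditions, but the proportion collapses above 28 °C. With 30 °C maintained from the feed, oocyst prevalence overstates the infectious share roughly sevenfold. Whether your other combinations behave that way needs checking.

1. Extract each experimental arm separately. Record species, strains, oocyst load, temperature, when that temperature began, whether it cycled, dissection days, and positives and totals for each tissue.

2. Set apart arms held above 28 °C. This step matters most, because a large midgut-only dataset can be both heavily weighted and badly biased. Keep late hot spells and daily cycles distinct from continuous heat.

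3. Where both tissues were scored from one feed, check that midguts were examined near the oocyst peak and that gland prevalence had levelled off. Divide plateau gland prevalence by oocyst prevalence to estimate conversion, carrying forward the uncertainty in both.

4. Where glands were sampled over time, fit both tissues together. Model midgut positives as binomial with probability O, and gland positives with probability O × C × F(t). C is conversion, and F(t) is the share of converters positive by day t. This treats survival as unaffected by infection.

5. Use plateau gland results directly, since they already include any loss.

6. For hot arms with midguts alone, ask the authors for gland data. Do not divide them all by seven, because the threshold and size of the drop may vary with strain, species, load and temperature regime.

Pool infectiousness by temperature and species pairing, admitting hot arms only when gland data support them. Put the remaining hot arms in a separate table of oocyst infection.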